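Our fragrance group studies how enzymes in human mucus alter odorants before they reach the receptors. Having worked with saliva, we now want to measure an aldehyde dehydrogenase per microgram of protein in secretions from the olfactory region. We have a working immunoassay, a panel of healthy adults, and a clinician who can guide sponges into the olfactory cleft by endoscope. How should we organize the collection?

Pilot a small head-down lavage against the cleft sponge in opposite nostrils, and choose by enrichment. Accurate placement and abundant protein cannot establish a sample's origin. Sponges probably take up largely respiratory mucus, while pooled saline can reach olfactory patches deep in the cleft.

1. Randomize which side gets each method.
2. With the panelist kneeling, forehead on the floor, deliver 1 mL of saline at 37°C into the lavage nostril. After one minute, have them stand and drain it into a tube.
3. Obtain the cleft sample, plus a respiratory reference from a sponge left in the nostril for ten minutes.
4. Snap-freeze the samples in liquid nitrogen and hold them at −80°C.
5. Assay total protein, your enzyme and lipocalin 15, a Bowman's gland marker. For each analyte, enrichment is its amount per unit protein divided by the same ratio in the reference.

Expect lavage to enrich the marker about tenfold better. Support is thin and confined to that protein, so your enzyme may differ. Keep sponges for any assay requiring undiluted mucus.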